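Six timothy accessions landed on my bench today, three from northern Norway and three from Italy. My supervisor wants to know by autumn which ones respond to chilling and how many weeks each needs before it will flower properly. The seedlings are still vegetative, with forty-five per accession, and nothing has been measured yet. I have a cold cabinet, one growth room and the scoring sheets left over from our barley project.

Most people would count final leaves and look for the chilling duration where the count stops falling. In timothy it may never fall, even in an accession that cannot head without cold. Plants that never flower can also have few leaves. My sheets need columns for heading and tiller type.

I will assign nine plants each to 0, 2, 10, 12 and 15 weeks at 5 °C in short days, with all treatments ending together. Origin is only a rough guide, so I need known northern and southern checks too.

The growth room will run at 18 °C with 16 h days, since 20 h could replace the need for cold. Over 100 days I will note when and whether each plant heads. Tillers get scored as vegetative, elongating or generative, with doubtful tips dissected because stems can extend without flowering.

Heading only after cold means cold-requiring at 16 h, earlier or fuller heading means facultative, and no difference means unresponsive. Chilling is sufficient once heading date and generative percentages in both main and side tillers stop improving. Everything stays provisional until repeated.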